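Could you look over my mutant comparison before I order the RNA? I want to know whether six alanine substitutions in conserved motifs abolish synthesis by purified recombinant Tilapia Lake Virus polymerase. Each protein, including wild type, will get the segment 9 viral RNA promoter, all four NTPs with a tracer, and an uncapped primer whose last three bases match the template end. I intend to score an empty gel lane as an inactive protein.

A band appears only when an active enzyme also accepts its primer, and yours would leave even wild type blank. With this polymerase, the three-match primer extends faintly with ATP and UTP and undetectably with all four NTPs. Competition from CTP is the leading suspect, though nobody has confirmed it. The two-match version gives product in both mixes.

Order the primer without its last base, so that it ends in two cytidines. Test every protein in both mixes, and score a mutant as lacking detectable activity only when wild type gives clear product on the same gel.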